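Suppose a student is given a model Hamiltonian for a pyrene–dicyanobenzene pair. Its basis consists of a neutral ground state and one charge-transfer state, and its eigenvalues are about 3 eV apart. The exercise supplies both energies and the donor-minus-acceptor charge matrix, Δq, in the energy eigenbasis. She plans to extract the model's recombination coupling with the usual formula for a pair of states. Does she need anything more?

A hasty answer would reject her value for neglecting nearby excitations. That concern belongs to systems where local and charge-transfer states crowd together. There, laboratories report differing outcomes, and one should compare two-state and multistate fragment charge difference, then enlarge the state set. This model has only two states, so both schemes diagonalize the same matrix and give identical couplings. She should calculate V = |ΔE Δq₁₂|/√[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²], with ΔE the energy gap, and report it as the model's coupling.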